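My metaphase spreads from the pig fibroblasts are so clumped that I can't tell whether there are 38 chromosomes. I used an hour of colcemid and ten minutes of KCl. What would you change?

I would lengthen the hypotonic step first, since the cells are probably underswollen.

1. Use prewarmed 0.075 M KCl for 20 to 30 minutes at 37 °C, starting from single cells. Compare both times on one harvest.
2. Add a few drops of fresh 3:1 methanol to acetic acid before spinning. Loosen the pellet fully, fix dropwise while flicking, and change the fixative three times.
3. Drop a faintly milky suspension onto clean slides at about 50% humidity. Slow the drying over damp towels if spreads stay tight, and dilute further if whole cells overlap.
4. Keep colcemid at 0.1 µg/mL for an hour, extending to two only if chromosomes are long and tangled.

Try refixing and redropping your existing pellet too. Check one slide under phase contrast, then count twenty intact spreads.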